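An accurate transcript sequence ought to earn a good score, or so a bioinformatician would think. But scoring programs share out sequencing reads, and a longer sequence can take every read from a correct one nested inside it.

Serologists might similarly expect pooled peptides to add their signals. With a fixed amount per well, the pool typically reads below its best member, probably because antibodies find fewer adjacent copies to grip. Both fields have overlooked a fixed budget.

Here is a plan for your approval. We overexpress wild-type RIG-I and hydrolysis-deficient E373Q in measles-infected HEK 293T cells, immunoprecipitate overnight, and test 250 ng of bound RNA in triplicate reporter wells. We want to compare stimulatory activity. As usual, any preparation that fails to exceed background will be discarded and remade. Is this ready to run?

Our budget, like the reads or the well surface, is the RIG-I protein. Unable to release abundant host RNA, the mutant probably spends itself there, and viral RNA loses out like the nested sequence. We would keep discarding sound preparations.

Change that rule first. Although E373Q recovers about threefold more RNA, it doesn't retain a third of the activity per nanogram. It retains essentially none. Judge the pulldown by recovered protein and RNA, and compare its 28S:18S ratio with the input, where enrichment would suggest ribosome trapping. Add irrelevant-protein and RNA-binding-mutant controls, titrate the wild-type RNA, and record a background reading as an upper limit on activity.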